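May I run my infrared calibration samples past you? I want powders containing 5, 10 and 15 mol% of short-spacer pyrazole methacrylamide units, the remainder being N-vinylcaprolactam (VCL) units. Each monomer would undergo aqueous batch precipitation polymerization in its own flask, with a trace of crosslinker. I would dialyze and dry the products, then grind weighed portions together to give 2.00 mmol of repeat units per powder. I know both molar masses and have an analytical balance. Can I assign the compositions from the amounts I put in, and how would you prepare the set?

Yes, assign them from your weighings.

Input amounts mislead when a short-spacer pyrazole methacrylamide and VCL polymerize together in one aqueous batch. Those particles carry up to roughly twice the intended comonomer fraction, or in the worst cases at 15 mol% feed, comonomer alone. Your monomers react in separate flasks, so neither can be incorporated at the other's expense. You set the ratio afterward with purified solids, and grinding leaves that ratio as it is.

1. Dialyze each product and dry it to constant mass. Store both in a desiccator, since poly(VCL) takes up moisture.

2. Weigh the poly(VCL). At 139.2 g/mol per repeat unit, and neglecting the trace of crosslinker, you need 264.5 mg for the 5 mol% powder, 250.6 mg for the 10 mol% powder and 236.6 mg for the 15 mol% powder.

3. Weigh the corresponding portions of pyrazole polymer, which are 0.100, 0.200 and 0.300 mmol of repeat units. Multiply each amount by the monomer's molar mass, M, to get milligrams.

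4. Calculate each composition from the actual balance readings. For a milligrams of pyrazole polymer and b milligrams of poly(VCL), the mole fraction is (a/M)/(a/M + b/139.2).

5. Grind each pair thoroughly, using the same time and technique throughout. Clean and dry the mortar between powders, and cap the vials promptly.

6. Record the infrared spectra with identical settings and a consistent baseline treatment. Divide the area of a band belonging to the pyrazole polymer by that of a poly(VCL) band.

7. Plot this area ratio against the mole ratio of the two repeat units, (a/M)/(b/139.2), and fit the calibration line.

Write the values from step 4 on the vials and use them as your reference compositions.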